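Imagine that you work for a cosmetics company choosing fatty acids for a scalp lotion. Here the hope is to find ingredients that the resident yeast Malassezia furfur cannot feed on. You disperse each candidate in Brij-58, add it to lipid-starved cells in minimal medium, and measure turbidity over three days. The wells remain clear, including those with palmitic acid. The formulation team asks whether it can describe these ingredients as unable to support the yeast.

A quick yes would give that label to palmitic acid, which this yeast grows on very well. In Brij-58, starved M. furfur fails to grow even on 1 mM palmitic or oleic acid, so your clear wells cannot distinguish one ingredient from another. We do not know whether Brij inhibits the cells or fails to deliver the lipid. Its reputation comes from Saccharomyces mutants, and the weak Malassezia growth in older protocols may have been fed by leftover rich medium or Tween.

What should you do? Prepare each candidate at 10 mM in 10% Tergitol NP-40, warm and filter it, and dilute it tenfold into the assay. Keep using cells starved for three days, and subtract a cell-free blank for every ingredient. Then demand two things before believing any negative: palmitic acid must support growth, and Tergitol alone must support none.

Even then, keep your claim narrow. A chain that fails as a free acid may be usable in another form. And since this behavior is known from just one M. furfur strain, check yours in both carriers, with palmitic acid and without.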